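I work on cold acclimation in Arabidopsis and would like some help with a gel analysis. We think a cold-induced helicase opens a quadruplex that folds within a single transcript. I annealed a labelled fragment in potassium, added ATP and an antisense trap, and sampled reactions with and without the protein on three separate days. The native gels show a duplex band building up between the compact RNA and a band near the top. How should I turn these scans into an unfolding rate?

First find out whether the compact band loses its share of the whole lane. In every lane, measure compact RNA (M), duplex (D) and the upper band (H), then calculate m = M/(M + D + H), counting any additional RNA in the denominator. The fraction unfolded is 1 − m(t)/m(0).

Your upper band may be a quadruplex made from several strands. Once separated, those strands bind the antisense trap too, so you could get a convincing duplex curve without opening any of the fold you care about. Check that H is present without protein and fades after annealing in lithium.

Next, graph all three lane fractions and see whose loss accounts for the new duplex. If m falls reproducibly and by more than in the protein-free reactions, fit m(t) = c + A·exp(−kt). Give k as an apparent rate together with m(0).

If m holds steady, report that you detected no intramolecular unfolding, and test the protein on a weaker, two-tetrad quadruplex. Evidence for such selectivity is narrow, so your own bands must decide how this plant enzyme behaves.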